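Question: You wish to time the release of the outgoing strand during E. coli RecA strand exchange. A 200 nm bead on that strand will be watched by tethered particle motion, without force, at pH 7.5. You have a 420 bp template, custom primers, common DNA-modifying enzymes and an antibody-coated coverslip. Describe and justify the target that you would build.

Model answer: Nothing can be released until another strand has invaded a short, immobilised duplex, so the state of that duplex's ends matters. Completely paired targets of this kind are poor substrates even when similar molecules react in solution. An unpaired stretch probably helps by giving the invader a foothold.

If the bead were simply attached to a full-length amplicon, almost no exchange would occur at pH 7.5. The few departures would mostly be background detachment, whose timing could be misreported as exchange kinetics.

The target should therefore have 35–40 single-stranded nucleotides, complementary to the invader, at both ends of its anchored strand. In the capture version of the assay, this design makes about 10–20% of encounters stable.

Amplify the 420-nucleotide anchored strand with a 5′ surface tag, and use nested primers for a centred, 345-nucleotide outgoing strand with a tag for the bead. In each PCR, phosphorylate the 5′ end of the primer for the unwanted strand, then digest that strand with lambda exonuclease. Gel-purify the strands, anneal them and gel-purify the hybrid. With this tailed target, expect about a fifth of the beads to leave within 15 minutes and about two thirds within two hours, well above a control without RecA.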